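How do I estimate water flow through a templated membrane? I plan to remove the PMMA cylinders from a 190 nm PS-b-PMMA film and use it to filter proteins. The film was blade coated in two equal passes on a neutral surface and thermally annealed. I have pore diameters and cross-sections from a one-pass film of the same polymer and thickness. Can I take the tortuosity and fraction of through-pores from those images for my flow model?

Borrowing geometry from an equally thick film is usual, but it assumes that coating history leaves orientation unchanged. Each coat apparently orders before the boundary heals, and that orientation can outlast annealing, changing which pores connect.

Check that your two passes add in thickness, then anneal one 95 nm coat. If its cylinders stand upright, provisionally expect the stack to fuse into straight channels. Evidence for this is qualitative, so verify continuity in oxide-infiltrated cross-sections of the two-pass film, with the polymer removed. Take your model's tortuosity and through-pore fraction from those.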